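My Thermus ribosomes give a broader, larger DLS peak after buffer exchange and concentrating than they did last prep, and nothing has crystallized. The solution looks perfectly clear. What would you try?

My best bet is that the ribosomes formed small, soluble aggregates during concentration. These can block crystallization while leaving the solution perfectly clear. I would work through it in this order.

1. Spin an aliquot at about 20,000 g for 15 minutes and repeat the DLS at the same concentration and temperature as last time, then at fivefold and tenfold dilutions. Single 70S particles should have a radius of roughly 13 to 15 nm. Improvement after spinning points to large aggregates, while improvement on dilution suggests reversible association or a viscosity effect.

2. Rule out leftover sucrose or glycerol by comparing the refractive index of the filtrate with fresh buffer. Just 5% sucrose inflates the apparent size by about 15%, although it would not explain much broadening.

3. Run a few A260 units on a 10 to 40% sucrose gradient, alongside unconcentrated material or the good prep if you have any. Material beyond 70S indicates dimers or aggregates, while extra 30S and 50S suggests low magnesium or damage. If you see a distinct 100S peak, check for hibernation promoting factor (HPF) by mass spectrometry. Thermus has the long form, which may travel with 70S ribosomes and pair them up later, so dimers could return even after you collect the 70S peak again.

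4. If it is aggregation, recover the 70S peak from a preparative gradient and concentrate at 1,000 to 2,000 g in five-minute spins. Mix gently between spins, because ribosomes pile up at the membrane, and avoid overshooting your target. If the concentrator keeps causing trouble, pellet them and let them resuspend slowly on ice.

5. Remake the exchange buffer and check its pH. A usual choice is 5 mM HEPES pH 7.5, 50 mM KCl, 10 mM ammonium chloride and 10 mM magnesium acetate. Excess magnesium or polyamine encourages clumping, while too little magnesium splits the subunits.

6. Check the rRNA on a denaturing gel. If the 23S and 16S bands are more degraded than in the good prep, start again with fresh cells.

If intact, uniform ribosomes still will not crystallize, repurify on a butyl column with a descending ammonium sulfate gradient, then screen around your previous precipitant concentration. Next time, take a DLS reading after each step to catch the change before committing the whole batch.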